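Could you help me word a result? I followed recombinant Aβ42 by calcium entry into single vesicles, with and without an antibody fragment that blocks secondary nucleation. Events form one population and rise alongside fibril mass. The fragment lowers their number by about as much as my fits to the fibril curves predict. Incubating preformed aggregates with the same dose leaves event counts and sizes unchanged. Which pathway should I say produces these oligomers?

You can attribute them mainly to secondary nucleation. Inhibition becomes misleading when the inhibitor also silences oligomers that already exist, because lost activity then overstates lost production. Your fragment leaves the activity of preformed aggregates unchanged, so the ordinary reading applies.

Compare treated and untreated reactions at their own half-times, and report the fractional drop in events, with its uncertainty, beside the kinetic prediction. Then write that the active oligomers arise mainly on fibril surfaces and that the fragment reduces their formation. Their rise alongside fibril mass supports that wording.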